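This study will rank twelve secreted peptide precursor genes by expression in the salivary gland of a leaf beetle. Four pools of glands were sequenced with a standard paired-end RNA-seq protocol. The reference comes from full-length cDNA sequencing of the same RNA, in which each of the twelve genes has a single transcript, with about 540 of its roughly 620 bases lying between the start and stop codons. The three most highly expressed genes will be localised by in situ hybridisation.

We will calculate ordinary whole-transcript TPM and rank the genes by their mean across the four pools. That measure can mislead when a short coding sequence is attached to a long 3′ untranslated region that collects most of the reads, in which case coding-sequence coverage is the better guide. Here, nearly nine-tenths of every transcript is coding, so there is no long untranslated region to inflate a score. No correction is needed. The top three genes will proceed to hybridisation, and the ranking will be reported as RNA abundance.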